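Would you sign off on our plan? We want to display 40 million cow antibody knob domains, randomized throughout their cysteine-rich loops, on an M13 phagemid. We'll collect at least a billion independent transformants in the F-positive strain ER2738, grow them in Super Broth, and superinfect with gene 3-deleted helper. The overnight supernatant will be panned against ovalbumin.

Most people would ask about cloning coverage, but 25 transformants per variant is ample.

I am more interested in the fact that a very mixed population will be releasing infectious particles while remaining able to receive them. Under those conditions, a gene that sickens its host might travel well beyond the cells that started with it, and depress production generally.

Your candidates are knobs with mispaired cysteines, and ER2738 supplies the pili for entry. With a randomized helical scaffold, superinfection can give titers several logs below the parent's, possibly through such reinfection. For knobs in your strain this is only a suspicion, but if it holds, your excellent coverage could be wasted at packaging.

Before I sign, superinfect three small cultures: an unmutated knob, the library, and a half-and-half mixture. A good library titer means you can proceed unchanged. A mixture yielding far below half of the parent's titer would show that library cells are holding back the others.

If the library titer collapses, keep ER2738 for cloning, recovering and counting phagemids, and move production to an F-negative host. Establish the helper as a plasmid in DH5alpha, electroporate the purified library into those cells, and obtain at least 120 million transformants. Grow overnight at 32°C with both antibiotics, then check the titer and compare sequences before and after packaging.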